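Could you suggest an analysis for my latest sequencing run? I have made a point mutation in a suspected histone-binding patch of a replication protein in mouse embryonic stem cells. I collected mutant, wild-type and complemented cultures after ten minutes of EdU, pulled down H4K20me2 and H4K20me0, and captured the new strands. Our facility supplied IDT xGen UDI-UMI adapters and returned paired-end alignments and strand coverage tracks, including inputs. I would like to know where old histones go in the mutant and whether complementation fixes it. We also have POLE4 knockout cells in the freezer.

Use (R − F)/(R + F) as your partition score, and thaw those POLE4 knockout cells to confirm its direction. F should hold fragments whose first read aligns forward, and R those whose first read aligns in reverse. Your adapters are reported to read out the strand complementary to the one you captured. The familiar formula, with F − R on top, would thus place old histones on the wrong side of the fork without any visible warning.

Start by asking the facility how it built the tracks. If it swapped strands or counted read 2, the reversal may already have been made. When in doubt, rebuild them from read 1 and correct once yourself.

Next, generate counts per million per strand in 1 kb windows, smoothing each with the 30 windows before and after it. Take away the matching stranded input and set anything negative to zero. Keep only windows where at least one strand reaches 0.3 counts per million. Calculate the score and average it across initiation zones defined by Okazaki fragment sequencing. A curve that is below zero on the left and above it on the right indicates leading-strand enrichment.

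Meanwhile, put the POLE4 knockout through the identical protocol and code. Its H4K20me2 should moderately favour lagging, with positive values on the left and negative values on the right. If you see the opposite, invert every sample. This is worth the extra libraries, because the adapter behaviour comes from a methods note quoting the supplier, without a direct comparison. Seeing H4K20me0 oppose H4K20me2 is no substitute, as they would oppose each other under either convention.

Lastly, be careful if the complemented line looks flatter. Recycling may have recovered, or the favoured strand may have lost histones too. Measure parental marks on nascent chromatin by spike-in-normalised ChOR-seq before calling it a rescue.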